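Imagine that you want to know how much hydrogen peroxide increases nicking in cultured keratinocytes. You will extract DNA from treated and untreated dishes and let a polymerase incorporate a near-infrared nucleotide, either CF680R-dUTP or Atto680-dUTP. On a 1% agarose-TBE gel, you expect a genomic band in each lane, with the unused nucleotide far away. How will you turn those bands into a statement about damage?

Simply divide one band by the other, and you may underestimate the increase. The dye tube can supply fluorescent impurities that land at or near DNA, so a band alone proves no incorporation. Our experience is limited, but this happens consistently with CF680R and with some batches of Atto680.

Give every batch a test lane containing DNA and the usual dye, with no polymerase and no purification. With Atto680, load directly if that lane is negligible against your weakest sample. Otherwise, and always with CF680R, use P30 spin columns and verify that they clear the control.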